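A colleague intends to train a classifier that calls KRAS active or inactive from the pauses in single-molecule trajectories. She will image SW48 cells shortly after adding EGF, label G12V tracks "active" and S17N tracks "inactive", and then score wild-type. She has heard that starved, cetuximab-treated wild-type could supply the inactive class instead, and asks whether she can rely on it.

Collect the wild-type reference, and assign no labels until a pilot is done. After EGF in SW48 cells, S17N spends more time trapped than wild-type or oncogenic KRAS, perhaps through its hold on the often-trapped exchange factor SOS1. Her labels could therefore teach the classifier that pausing means inactivity. Not every lab gets this ordering, so she needs her own measurement.

The alternative does give low activity and low trapping, which makes it usable without proving it superior to a mutant. To prepare it, add 100 nM cetuximab 12 hours before imaging, keep it present, and withdraw serum for the final hour.

For the pilot, track S17N, wild-type and G12V at matched expression in about 20 starved, drug-free cells each. Record before and 3.5 minutes after 10 nM EGF, and calculate the fraction of time trapped. If S17N clearly exceeds unstimulated wild-type, she should remove it from the training set and label the cetuximab-treated wild-type tracks "inactive", verifying both classes with a pull-down for GTP-bound KRAS.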